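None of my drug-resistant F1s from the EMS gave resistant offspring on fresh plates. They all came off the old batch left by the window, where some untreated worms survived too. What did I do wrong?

Your plates had probably lost potency through light, warmth or age. Untreated worms survived too, so the F1s were most likely ordinary escapers.

1. Confirm this by putting untreated worms on old and fresh plates together. Survival only on the old batch settles it. If both have survivors, remake the drug stock and retitrate.
2. Repeat with fresh plates stored dark at 4°C, checking that each batch kills all controls at your screening density.
3. Select F2s unless you specifically want dominants, because resistance is often recessive. Grow the F1s without drug in separate pools, then retest each survivor's offspring.

If you still have descendants of the mutagenised worms, try those on fresh plates first, as they could save you another EMS treatment.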